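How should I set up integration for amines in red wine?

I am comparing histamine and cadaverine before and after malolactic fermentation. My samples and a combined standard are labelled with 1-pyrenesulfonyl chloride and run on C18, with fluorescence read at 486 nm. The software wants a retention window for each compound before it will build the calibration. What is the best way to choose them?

Inject histamine on its own, give every confirmed peak a window, and sum their areas in both standards and wines. With this reagent, fully labelled histamine can produce three well-spaced peaks of identical mass, while cadaverine produces one. A single window loses signal and introduces bias if the proportions shift.

Search the complete run for excimer peaks that increase with dose and are missing from the reagent blank. Evidence is sparse, so trust your own count. Watch especially for one just behind cadaverine, and get their resolution to at least 1.5 so that cadaverine is not overestimated.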